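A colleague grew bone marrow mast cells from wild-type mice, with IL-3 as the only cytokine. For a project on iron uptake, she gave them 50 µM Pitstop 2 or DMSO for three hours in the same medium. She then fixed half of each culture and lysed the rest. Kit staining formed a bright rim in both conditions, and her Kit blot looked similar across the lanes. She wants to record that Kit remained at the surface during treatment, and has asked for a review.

Her reading is sound. Pitstop 2 calls for suspicion when Kit is constitutively active and therefore continually entering the cell. Closing clathrin-coated pits then appears to send it through a raft-dependent route, and mature receptor is depleted within about three hours. In that setting, one adds 1 µg/mL filipin together with the 50 µM Pitstop 2. Results with that approach differ between laboratories, so it has to be checked against vehicle and each drug alone.

These cells, however, have wild-type Kit and were given no stem cell factor, its ligand. Unstimulated wild-type Kit already stays at the plasma membrane. There is no stream of activated receptor to divert, so filipin would disturb membrane cholesterol for no benefit. She can finish the analysis in the ordinary way.

1. She should compare images taken at identical exposure settings, using a control without primary antibody to define background.
2. She should score the rim staining across several fields per condition, so that her description represents the whole culture.
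3. On an unsaturated exposure of the blot, she should measure mature Kit at about 160 kDa separately from the immature form at about 145 kDa.
4. She should subtract background and divide the mature signal by a loading control, such as PI3K p85.
5. She should divide the treated ratio by the DMSO ratio and report that value beside the images, along with its variation across independent cultures.
6. She should state the genotype, medium, drug concentration and incubation time in the figure legend.

Her wording, that Kit remained at the surface, is appropriate because it does not credit the drug with putting it there. The DMSO cells show that this is its normal resting position. She needs no second inhibitor and can continue with the iron uptake project.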